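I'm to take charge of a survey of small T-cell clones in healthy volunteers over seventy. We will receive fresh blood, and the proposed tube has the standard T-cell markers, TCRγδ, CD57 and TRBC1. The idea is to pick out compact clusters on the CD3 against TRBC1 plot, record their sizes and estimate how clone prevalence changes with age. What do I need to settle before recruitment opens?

My main problem is what counts as a clone. TRBC1 alone often throws up artefactual dim clusters in benign blood. If I circle one and then admire its uniformity, I have only rediscovered my gate. Whether such subsets contain small clones is unsettled, so I can't score them as clone-free either.

I need anti-TRBC2 in the same tube. I'll define αβ subsets by CD4, CD8, CD5, CD7 and CD57 first, collecting about 100,000 cells and at least 200 per subset. A normal control must separate well, or I'll retitrate.

Then I'll divide each subset's TRBC2-positive count by its TRBC1-positive count. Anything outside 0.18 to 5.7 is restricted. Cells that remain dim or double-negative will get cytoplasmic staining for both isoforms, once I've excluded γδ and NK cells. Clusters I can't gate independently will go in an indeterminate column.

I'll reserve "clone of uncertain significance" for demonstrated restriction with a fitting size, phenotype and clinical background. My first job is to order the second antibody and rewrite the gating instructions.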